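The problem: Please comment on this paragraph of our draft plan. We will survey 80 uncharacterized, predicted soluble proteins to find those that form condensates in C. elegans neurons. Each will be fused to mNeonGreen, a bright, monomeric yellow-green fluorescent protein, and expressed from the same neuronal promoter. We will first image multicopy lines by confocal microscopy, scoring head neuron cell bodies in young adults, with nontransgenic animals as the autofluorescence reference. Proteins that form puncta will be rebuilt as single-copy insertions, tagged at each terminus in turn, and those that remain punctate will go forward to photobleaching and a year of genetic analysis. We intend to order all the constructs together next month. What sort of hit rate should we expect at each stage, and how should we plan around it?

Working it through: The expected hit rate depends on what else can make a spot. A head neuron cell body holds roughly 10 femtolitres, so 6,000 molecules amount to about 1 µM. Multicopy expression could plausibly reach tens of micromolar, driving many proteins to cluster. The single-copy stage addresses this, although a strong promoter can still exceed native levels.

Autofluorescent granules are covered by the nontransgenic animals, and obstruction of one terminus is covered by tagging each end. Neither issue calls for a change.

The fluorophore, however, is shared by every stage and is never tested alone. Being monomeric in solution does not establish that it stays diffuse for days in a neuron that cannot dilute it by division. Fluorescent protein barrels generally resist proteolysis and can outlast their fusion partners in degradative compartments. If just 1% of the signal collects in a body occupying 0.1% of the cell, that body is ten times brighter than its surroundings. Lysosomal acidity should dim mNeonGreen substantially, which argues against this route, but would not hide less acidic vesicles or cytosolic deposits.

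Whether mNeonGreen forms such spots in these neurons is a risk, not an established fact. If it does, they could survive both lower copy number and a change of terminus, making an artefact appear twice confirmed. Photobleaching would come late and might merely classify them as solid condensates.

With a well-behaved tag, a rough planning guess is 20 to 40 multicopy positives, 5 to 15 surviving at single copy, and a handful showing convincing dynamics. Confidence in those numbers is low. With a punctate tag, most of the 80 could pass both imaging stages, so a high, persistent hit rate would be grounds for suspicion.

The bulk order should therefore wait for one small pilot. Express mNeonGreen alone from the same promoter, as multicopy and single-copy lines, and image young adults beside matching lines carrying an unrelated tag such as monomeric EGFP. Order all 80 with whichever tag stays diffuse at comparable expression, even if this delays the order by several weeks.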